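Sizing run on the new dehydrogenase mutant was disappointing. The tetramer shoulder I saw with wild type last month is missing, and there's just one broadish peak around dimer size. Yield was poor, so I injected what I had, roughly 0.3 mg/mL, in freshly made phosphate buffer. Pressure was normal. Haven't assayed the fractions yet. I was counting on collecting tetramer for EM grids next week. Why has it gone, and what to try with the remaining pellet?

My best bet is that I loaded too little to see tetramer. It was only a shoulder even with wild type, and 0.3 mg/mL gets diluted severalfold on the column. The mutation could also weaken assembly, or the new buffer could differ in pH, salt or cofactor.

Before touching the pellet, I'll assay the fractions, check the buffer's pH and conductivity, and run wild type in it at both 0.3 mg/mL and last month's concentration.

- If wild type loses its shoulder only when dilute, concentration is enough to explain it.
- If it loses it in both runs, I'll return to the old recipe and check the column with standards.
- If it keeps it in both, the mutation is the likely cause, and low specific activity would suggest a folding or cofactor binding defect too.

I'll purify the pellet cold in one day, with protease inhibitors, 5% glycerol and about 0.1 mM of the enzyme's cofactor. Then I'll aim to inject 50 to 100 µL at 3 to 5 mg/mL onto an analytical column, keeping cofactor in the buffer but omitting glycerol for grids.

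Negative stain needs heavy dilution, so cryo suits a weak tetramer better. Mild glutaraldehyde crosslinking followed by sizing is my fallback, though it can trap a rare species. I'll also start another culture today, so next week doesn't depend on one pellet.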